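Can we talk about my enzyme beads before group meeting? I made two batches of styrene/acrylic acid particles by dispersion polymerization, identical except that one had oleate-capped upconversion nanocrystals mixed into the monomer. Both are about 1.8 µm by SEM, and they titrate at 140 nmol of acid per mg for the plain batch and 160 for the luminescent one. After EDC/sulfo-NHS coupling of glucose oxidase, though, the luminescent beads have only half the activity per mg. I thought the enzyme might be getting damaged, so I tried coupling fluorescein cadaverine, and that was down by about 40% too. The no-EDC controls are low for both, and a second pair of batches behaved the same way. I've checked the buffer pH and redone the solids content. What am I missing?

You're probably titrating acid that isn't available for coupling. The cadaverine result points to fewer usable sites, so enzyme damage is at most a small part. I'd consider these causes, in order:

1. The nanocrystals have collected at the bead surface, binding and blocking its carboxyls. Protons can still reach those groups and the crystals' oleate, so the titer can rise while coupling falls. Oleate-capped quantum dots appear to do this, but check where your crystals sit by TEM. Silica-coating them, using a polymerizable phosphonate ligand, or burying them before adding a carboxyl shell may limit it.

2. Oleic acid is adsorbed on the beads, where it titrates and reacts, then washes away with whatever it coupled. Wash the beads with ethanol, and remove excess ligand from the nanocrystals next time.

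3. The nanocrystals changed the polymerization, leaving more acid below the surface, where base reaches it but reagents don't. Adding acrylic acid after nucleation should favor the surface, though crystals can still collect there.

Start by washing both batches three times in ethanol, then retitrate and repeat the cadaverine coupling. A titer drop only in the luminescent beads implicates oleic acid. Otherwise, try a brief EDTA wash, rinse thoroughly and check that luminescence survives. Recovered coupling supports metal binding, though no change doesn't exclude it. Since beads can distort fluorescence, measure both batches' capacity with a cleavable reporter too: couple a pyridyl disulfide amine such as N-APPA, wash, cleave with TCEP and read the supernatant at 343 nm.

For group meeting, I'd say total acid is similar but coupling capacity appears about 40% lower. Swelling nanocrystals into the plain beads could cost even more sites, so your fallback is a lower crystal dose or more beads per assay.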